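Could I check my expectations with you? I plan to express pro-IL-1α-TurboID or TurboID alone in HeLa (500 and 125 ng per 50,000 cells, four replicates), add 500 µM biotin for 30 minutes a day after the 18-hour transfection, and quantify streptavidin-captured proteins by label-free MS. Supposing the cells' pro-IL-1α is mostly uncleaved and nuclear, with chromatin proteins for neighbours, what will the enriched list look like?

The list reflects the ratio of fusion labelling to free TurboID labelling, so both enzymes matter. Adding 35 kDa to 31 kDa pro-IL-1α could alter its behaviour, but a C-terminal tag leaves the pro-domain's nuclear localisation signal intact, active import readily carries 66 kDa, and resting HeLa cells have little calpain activity. Distortion would require a substantial cytoplasmic or cleaved fraction, which is unlikely and easily checked by staining and blotting.

Biotin will not run out: 500 µM supplies 500 nmol per millilitre, against roughly picomoles of labelled protein per well. That does exceed typical bead capacity, roughly nanomoles, but thorough washing before lysis removes the excess. Serum supplies only nanomolar biotin, so earlier labelling should mostly add modest background.

Free TurboID enters the nucleus and crosses it in seconds, so over 30 minutes it will also label chromatin proteins. However, it gets a quarter of the DNA and spreads through the whole cell, whereas the fusion concentrates in roughly a fifth to a third of that volume and dwells near its partners.

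The enriched list should therefore be predominantly nuclear, featuring chromatin proteins and transcriptional regulators, plus IL-1α itself. Endogenous biotinylated carboxylases should largely cancel, and cytosolic proteins should favour the control. Hits will represent neighbours, not necessarily direct binders.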